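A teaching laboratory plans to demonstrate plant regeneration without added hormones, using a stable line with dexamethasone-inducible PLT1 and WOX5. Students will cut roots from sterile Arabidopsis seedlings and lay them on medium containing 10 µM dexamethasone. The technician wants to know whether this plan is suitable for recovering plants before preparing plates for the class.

The plan is suitable as written. Supplying inducer through the whole medium causes trouble in stable PLT1/WOX5 tomato lines, whose leaf explants become crowded with structures that stop at the globular stage. There, an alginate bead loaded at 10 µM and set on the upper leaf surface gives fewer embryos, which can mature. This class, however, is using Arabidopsis roots, and these regenerate on dexamethasone medium. Making beads would add unnecessary work.

Prepare hormone-free plates with 10 µM dexamethasone and place the roots directly on them. Either leave the roots there continuously, or induce for five to seven days and then transfer them to medium without dexamethasone. Both schedules work, so the choice can follow the class timetable. Put some roots on plates containing only the matching amount of solvent, to show that the response depends on induction.

Have the students follow the cultures through development and record plants recovered per explant, since an early outgrowth alone does not show that a plant will form.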